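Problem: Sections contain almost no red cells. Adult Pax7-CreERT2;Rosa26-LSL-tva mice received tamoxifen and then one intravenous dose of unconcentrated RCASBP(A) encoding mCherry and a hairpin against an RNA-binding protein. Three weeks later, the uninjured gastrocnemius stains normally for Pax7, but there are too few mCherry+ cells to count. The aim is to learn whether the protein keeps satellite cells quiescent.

Likely cause: Exposure was too low. RCAS favors dividing cells, but repeated systemic dosing can still reach a scorable number in intact muscle. Injuring the leg to boost uptake would activate the cells you need at rest.

Remedy: Concentrate the targeting and scrambled stocks. Beginning three days after tamoxifen, inject by tail vein on three successive days. Collect muscle three weeks after the final dose, fix it at once, and image mCherry and laminin with Pax7 or MyoD.

Readout: Labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. For each mouse, also divide mCherry+ fibers by mCherry+ single cells across whole sections. Increases in this ratio and in the MyoD+ fraction point to loss of quiescence among labeled cells.

If labeling stays sparse: Results differ between laboratories, and no required titer is established. Measure the labeled share of all Pax7+ cells in a pilot, using injected TVA-negative mice for background, and set the dose and section count accordingly. If it remains unscorable, use a conditional knockout.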